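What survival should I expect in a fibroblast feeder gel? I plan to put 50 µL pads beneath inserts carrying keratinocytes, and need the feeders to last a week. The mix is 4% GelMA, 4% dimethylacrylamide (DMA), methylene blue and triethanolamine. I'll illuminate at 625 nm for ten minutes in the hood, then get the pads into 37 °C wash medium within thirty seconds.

Best answer: Those thirty seconds time the transfer, but the exposure runs on a different clock. Cells sealed into a partly reacted material stay in contact with its ingredients until diffusion carries them off. You can only shorten that interval so much, which makes the conditions during it important.

In your pads, something like four-fifths of the double bonds may remain when the lamp goes off. The cells meet plenty of DMA at room temperature, and then meet it warmer still. Expect to lose well over half, even if an immediate stain looks reassuring. Your keratinocytes might then struggle for reasons that have nothing to do with them.

DMA toxicity drops sharply in the cold, probably because less gets into the cells. Cut it to 2%, chill your moulds, and do the cure at 4 °C. Follow with one or two ten-minute soaks in 3 mL of cold medium per pad, then swap the medium, and warm them last. Check that an empty pad stays intact for an hour at 37 °C. Use a timer for the chilling and measure stiffness as well, since cooling first firms up some GelMA gels.

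The evidence is from a single fibroblast line, but a reasonable expectation is roughly two-thirds alive the next day, with recovery over the week. Stain on days 0, 1 and 7 to see whether yours agree.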